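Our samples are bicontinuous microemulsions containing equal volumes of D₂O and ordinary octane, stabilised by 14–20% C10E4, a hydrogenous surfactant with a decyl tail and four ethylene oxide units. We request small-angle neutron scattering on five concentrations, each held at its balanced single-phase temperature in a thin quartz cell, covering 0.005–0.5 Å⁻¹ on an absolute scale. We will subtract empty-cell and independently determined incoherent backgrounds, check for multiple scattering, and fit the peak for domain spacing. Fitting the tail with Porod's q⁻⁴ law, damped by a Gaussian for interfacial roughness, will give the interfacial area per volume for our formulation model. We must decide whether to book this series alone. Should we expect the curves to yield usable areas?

With D₂O against ordinary octane and a hydrogenous surfactant, the neutrons see essentially one step in scattering length density, about 6.9 × 10¹⁰ cm⁻², at the water side of the film. That is the contrast Porod's law needs. Headgroup hydration blurs the step over a few ångströms, which your Gaussian factor accommodates.

The tail could still be unusable if it crowded the peak. Taking roughly 580 Å³ and 55 Å² per surfactant molecule, your concentrations imply areas of about 0.013–0.019 Å⁻¹. Repeat distances should then be around 200–300 Å, putting the peak near 0.02–0.03 Å⁻¹. By 0.1 Å⁻¹ you are three to five times beyond it, so there is room for the asymptotic behaviour to develop.

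At the other end, the signal might sink into the incoherent background. Porod intensity is 2π times the squared contrast times the area per volume, divided by q⁴. For a middle concentration, that gives about 4.5 cm⁻¹ at 0.1 Å⁻¹ and 0.3 cm⁻¹ at 0.2 Å⁻¹ before damping, against a background of order 0.5 cm⁻¹. A roughness of 3 Å reduces those signals by about 9% and 30%. With the background determined independently, that window should constrain both amplitude and roughness. Multiple scattering from the strong peak could distort it, but your thin cells and planned check address that.

You might also wonder whether the surface you measure has the same area as the middle of the film. Shifting a surface changes its area, to first order, in proportion to its mean curvature, which averages nearly zero at balance. The remainder scales as the squared ratio of the shift to the curvature radius. For 6 Å against 60 Å, that is about 1%, smaller than ordinary absolute calibration uncertainty.

Yes, you can expect usable areas, probably good to around ten percent. I am fairly confident of that, and you should book the series on its own as proposed.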